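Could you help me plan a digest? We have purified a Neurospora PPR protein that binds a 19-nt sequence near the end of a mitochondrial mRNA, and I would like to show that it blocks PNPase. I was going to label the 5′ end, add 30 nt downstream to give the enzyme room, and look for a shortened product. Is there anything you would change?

I would remove that extension for your first test. Given room to get going, PNPase may evict the protein and consume the site, making real binding look like failure. Leave at most one nucleotide after the site, ending in a hydroxyl. Your readout is then the full-length band remaining after digestion, divided by that in a protein-only sample. Confirm that BSA gives no protection and that a nonbinding RNA is destroyed. Map the edge separately with Dis3 on tailed RNA. Experience is limited and labs disagree, so try your extended version too.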